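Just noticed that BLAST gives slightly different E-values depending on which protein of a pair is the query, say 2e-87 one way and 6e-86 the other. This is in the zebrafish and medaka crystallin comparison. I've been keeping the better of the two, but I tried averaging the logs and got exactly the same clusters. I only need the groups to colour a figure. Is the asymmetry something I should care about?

No, you don't need to care about it here. A difference like 2e-87 versus 6e-86 is normal, and both values say that the proteins are unmistakably related. Keeping the better of the two is a common convention, and since averaging the logs gives identical clusters, you have already done the check that matters.

The asymmetry arises because BLAST doesn't treat the two sequences quite alike. The E-value depends on the query length and the database size, so it changes when you swap the query, especially if you are searching each species against the other. Composition adjustments and the search heuristics can also shift the alignment score a little. A thirtyfold difference sounds large, but on the log scale used for clustering it is about 86.7 versus 85.2, or less than 2%. It would only be likely to matter for pairs sitting close to your cutoff, where one direction passes and the other fails.

Keep the clusters you have and colour the figure. In the legend or methods, give the BLAST version, the E-value cutoff and the clustering method, and say that you used the lower E-value of each reciprocal pair.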